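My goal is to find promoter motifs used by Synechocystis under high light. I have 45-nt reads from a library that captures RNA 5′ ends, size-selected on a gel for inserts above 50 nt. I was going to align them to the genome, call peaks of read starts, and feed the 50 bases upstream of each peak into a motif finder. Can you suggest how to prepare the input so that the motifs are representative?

Your motifs can only represent promoters whose reads get mapped. Even with that size selection, something like half the reads may end in 3′ adapter and fail end-to-end alignment. The loss can remove particular promoters, since some give mostly short inserts.

Before calling peaks, plot where adapter appears in the raw reads. Cut it away without altering the 5′ ends, save the lengths, and align the whole set. If many reads remain unmapped, test their 5′ prefixes for exact matches, one base shorter each time, and keep the longest match.

False placements would feed irrelevant upstream sequence into the motif search. A k-base prefix matches a genome of G bases about 2G/4^k times by chance, so begin with a cutoff of 16 nt, tune it on shuffled reads, and use unique placements.

Next, call strand-specific peaks independently for full-length reads and for short inserts with adapter behind them, holding other rescued reads aside. Check that the recovered peaks include known starts. Run the motif finder on each list, because merging them could blur a pattern belonging to just one class.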